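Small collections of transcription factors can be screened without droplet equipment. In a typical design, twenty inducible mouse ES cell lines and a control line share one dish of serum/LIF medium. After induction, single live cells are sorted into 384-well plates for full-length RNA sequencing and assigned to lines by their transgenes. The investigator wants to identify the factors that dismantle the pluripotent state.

Sort the main set of plates about 24 hours after induction. Allowing several days for differentiation is counterproductive, because potent factors remodel expression within the first day and their cells subsequently fall behind through slower division and increased death. A late sort therefore fills the limited wells mostly with undifferentiated cells. A line losing one doubling daily retains about half its relative representation at day 1, but only an eighth at day 3. Use any spare plates near 72 hours for slower factors, and retain early hits regardless of that outcome.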